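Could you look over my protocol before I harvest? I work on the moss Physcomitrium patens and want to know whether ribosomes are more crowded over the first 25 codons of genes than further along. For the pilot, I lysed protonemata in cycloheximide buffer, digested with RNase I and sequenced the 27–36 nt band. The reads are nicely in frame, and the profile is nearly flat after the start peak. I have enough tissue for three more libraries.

Ribosomes leave footprints of two sizes: about 28–36 nt when the A-site is occupied, and about 21–25 nt when it is vacant. Cycloheximide does not eliminate the smaller kind, which can be enriched near start codons. Your band excluded it, so the flat profile could conceal early crowding.

Here is how I would use the remaining tissue.

1. Excise about 20–38 nt from the monosome fraction.
2. Plot both read ends around stop codons for every length. The two classes should share 5′ ends and differ by about 8–12 nt at their 3′ ends.
3. Confirm that the short reads are periodic. They are usually a minority, so a modest peak is no sign of failure.
4. Normalize each class separately and compare their profiles along genes.
5. Divide per-codon density in the first 25 codons by downstream density, using short, long and pooled raw counts in turn.

The gap between the pooled and long-only ratios estimates what your pilot missed. Early-codon enrichment rests mainly on one lab's flowering-plant data, and findings elsewhere are mixed, so let these libraries decide whether moss shows it.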